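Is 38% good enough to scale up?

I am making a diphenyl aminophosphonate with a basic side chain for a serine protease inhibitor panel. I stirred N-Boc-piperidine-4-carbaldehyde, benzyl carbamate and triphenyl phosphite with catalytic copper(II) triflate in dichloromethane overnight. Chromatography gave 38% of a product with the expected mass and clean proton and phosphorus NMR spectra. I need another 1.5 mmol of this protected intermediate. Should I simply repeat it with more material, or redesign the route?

Best answer: Your nitrogen sits in a piperidine ring, and its Boc group leaves it with no N–H. It cannot close onto the aldehyde, so keep your route.

Boc causes trouble in this condensation when the aldehyde is an open-chain lysine or ornithine precursor. There, a singly protected nitrogen cyclises onto the carbonyl, and even double protection gives very little product, possibly because the Lewis acid removes one group. For lysine, that justifies switching to an azide. Boc-protected piperidine and aniline side chains normally give around 30–50% as diphenyl esters, so your result is ordinary.

Divide 1.5 mmol by 0.38 to get about 4 mmol of aldehyde. Starting with 5 mmol would cover a drop to 30%, a sensible margin when you have only one run to go on. Keep the same ratios, concentration, catalyst and solvent, and stir for about 16 hours at room temperature. Purify as before. When you need the amine, remove Boc with trifluoroacetic acid in dichloromethane, then confirm by NMR and mass spectrometry that both phenyl esters remain.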